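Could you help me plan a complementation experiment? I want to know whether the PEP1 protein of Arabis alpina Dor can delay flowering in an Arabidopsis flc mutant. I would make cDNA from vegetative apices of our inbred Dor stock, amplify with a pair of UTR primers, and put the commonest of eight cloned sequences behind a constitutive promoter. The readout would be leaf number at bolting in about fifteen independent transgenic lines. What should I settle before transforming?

Settle which protein you are testing. Dor has two tandem copies of PEP1 exon 1, giving two coding sequences, and changing the forward primer reverses which dominates the clones. Your commonest insert could be the form that supplies only about a quarter of apex transcripts. Picking more colonies from that reaction would preserve the skew.

1. Run two separate PCRs with the same cDNA and reverse primer. Use your forward primer in one, and for the other try a site just upstream of the start codon.
2. Sanger-sequence both products backwards from a shared exon, through the first codons.
3. Clone both products and tally them separately, keeping rare inserts, especially those with distinctive UTRs. Reading 29 clones gives a 95% chance of catching a form that makes up a tenth of a product.
4. Assign each form to its exon copy, for example by sequencing the genomic locus with about 10 kb upstream.

Then build one construct for each form, with identical promoters, and score flowering separately for the two sets of lines.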